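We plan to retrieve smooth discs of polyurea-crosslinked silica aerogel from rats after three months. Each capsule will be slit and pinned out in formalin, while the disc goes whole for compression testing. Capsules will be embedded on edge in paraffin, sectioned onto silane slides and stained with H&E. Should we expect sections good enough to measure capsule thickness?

The usual worry is that oblique cuts exaggerate thickness, but pinning flat and embedding on edge deal with that.

I also considered the many changes of liquid that these slides will face, since an attachment that is adequate in one solution can fail in the next. Enzymes lightly crosslinked on zeolite particles, for example, withstand ordinary washes yet leach into a releasing solution. Likewise, this aerogel survives sectioning but readily comes off silane early in staining, leaving a hole that resembles resorption. Egg albumin-coated glass is the choice for retaining it.

That failure requires aerogel in the section, and your discs leave before embedding. You are mounting ordinary fibrous tissue, which silane holds well. Expect measurable sections. Cut at about 5 µm, dry the slides as usual, run routine H&E, and measure perpendicular to the capsule's inner face at several points per animal.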